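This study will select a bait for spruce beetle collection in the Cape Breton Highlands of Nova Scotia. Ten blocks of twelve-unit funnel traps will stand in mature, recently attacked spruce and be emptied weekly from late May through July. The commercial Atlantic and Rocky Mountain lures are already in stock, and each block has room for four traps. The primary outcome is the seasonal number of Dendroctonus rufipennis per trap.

Both stocked lures contain frontalin, so comparing only those could miss a much better match to eastern pheromone production. The third treatment will therefore follow what eastern beetles emit, combining MCOL and seudenol with spruce terpenes and omitting frontalin. The fourth will add frontalin to that blend to isolate its effect. Terpenes will be constant and positions randomized. The primary contrast, from count ~ lure + (1 | block), will compare the frontalin-free blend with the Atlantic lure. A severalfold gain is plausible but needs confirming outside New Brunswick.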